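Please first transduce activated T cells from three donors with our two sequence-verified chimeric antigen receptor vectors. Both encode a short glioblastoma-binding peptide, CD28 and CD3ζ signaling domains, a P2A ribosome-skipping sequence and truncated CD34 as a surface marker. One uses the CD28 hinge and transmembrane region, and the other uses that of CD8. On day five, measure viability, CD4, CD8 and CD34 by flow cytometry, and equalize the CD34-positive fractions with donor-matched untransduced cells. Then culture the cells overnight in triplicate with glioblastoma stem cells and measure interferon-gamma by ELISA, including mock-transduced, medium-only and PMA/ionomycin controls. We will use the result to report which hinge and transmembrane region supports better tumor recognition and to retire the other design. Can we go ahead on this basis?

Matching CD34-positive fractions gives equal numbers of transduced cells, but I need to know whether it gives comparable amounts of receptor on their surfaces. P2A produces two separate proteins from one transcript. After translation, truncated CD34 reaches the membrane independently, while the receptor must fold, leave the endoplasmic reticulum and remain stable. Hinge and transmembrane regions influence those very steps, and they are what differs between these vectors. Both products could therefore look equally CD34-positive while one displays little receptor. Sequence verification would not reveal that, and nothing in the flow panel detects the receptor itself.

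Low interferon-gamma could then mean either that the receptor recognizes tumor poorly or that it scarcely reaches the surface. The second problem might be fixed with a different signal peptide or junction, and would not justify reporting that the hinge is worse at supporting recognition.

Could one design instead appear better because it signals without a target? Medium-only wells for each product would show that, while mock-transduced cells cover donor reactivity against the tumor. Differences in general cell fitness or composition also seem adequately handled by viability, CD4 and CD8 staining, and PMA/ionomycin. That stimulus bypasses the receptor, though, so a strong response offers no reassurance about surface display. Three donors are few, but comparing both constructs within each donor should reveal a large, consistent difference.

I would not retire either design on CD34 matching alone. I cannot say that surface expression will differ, but I am confident the present measurements could miss it. Add a direct surface receptor stain on day five, using a reagent against the shared peptide or an identical extracellular tag, and then run the coculture. If display is comparable among CD34-positive cells and one design wins across donors, choose it. If the weaker design is poorly displayed, report an expression defect and leave its capacity for tumor recognition undecided.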